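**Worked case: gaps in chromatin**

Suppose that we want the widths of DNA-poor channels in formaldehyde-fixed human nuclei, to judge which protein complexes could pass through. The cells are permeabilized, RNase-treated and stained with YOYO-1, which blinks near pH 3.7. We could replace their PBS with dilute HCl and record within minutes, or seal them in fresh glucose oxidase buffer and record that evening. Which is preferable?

The routes reach similar conditions at very different speeds. They are interchangeable only if the specimen is indifferent to the journey, and fixation does not ensure that.

Here the quick route removes roughly 40% of nuclear volume in ten minutes, although low salt would suggest swelling. The cause is unknown. Channels may narrow unevenly, so we could wrongly exclude complexes that fit, with no dependable way to rescale.

Choose the slow route, which greatly reduces distortion and improves localization. Seal the cells in newly prepared PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. Old buffer is already acidic and would restore the sudden drop. Track pH in a parallel sample for three to five hours, and record when fluorescence falls to about 20% and single flashes appear.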